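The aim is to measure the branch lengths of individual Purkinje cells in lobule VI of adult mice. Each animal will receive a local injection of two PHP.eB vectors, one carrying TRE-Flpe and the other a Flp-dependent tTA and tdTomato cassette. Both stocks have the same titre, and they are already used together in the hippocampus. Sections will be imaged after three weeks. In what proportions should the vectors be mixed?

A cell glows only if leaked Flpe recombines a reporter genome, the amplifier, and starts feedback. That chance rises nonlinearly with genome copies, so diluting everything can collapse labelling. It also depends on promoter activity and leakiness, so each cell type needs its own ratio. Purkinje cells need about 30–300 times the hippocampal share of Flpe driver. Therefore combine 3 µl of amplifier, 1 µl of tenfold-diluted driver and 1 µl of diluent, giving (1 ÷ 10) ÷ 3 = 1:30. This starting point is lightly tested, so also try 1:10 and 1:100, changing only the driver.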